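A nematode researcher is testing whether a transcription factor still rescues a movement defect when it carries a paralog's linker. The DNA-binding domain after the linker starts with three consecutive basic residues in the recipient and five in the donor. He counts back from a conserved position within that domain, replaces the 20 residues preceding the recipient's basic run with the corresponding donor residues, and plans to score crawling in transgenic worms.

**Why would failed rescue be ambiguous?**

The transferred stretch includes two residues of the donor's basic cluster. Either they or the linker could impair function.

**Where should he cut?**

He should align the complete clusters, leaving two gap positions inside the shorter one, and cut ahead of each. This joins 18 donor residues to the recipient's intact cluster. The shorter protein is acceptable.

**How can he tell whether those two residues matter?**

Evidence from other proteins is sparse, so he should compare both chimeras with wild type at matched expression. Only impairment common to both implicates the linker.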